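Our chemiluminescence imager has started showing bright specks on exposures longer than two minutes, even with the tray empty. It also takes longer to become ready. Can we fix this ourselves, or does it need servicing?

It probably needs servicing. Specks on long exposures plus a slower start suggest the camera isn't cooling properly, so hot pixels show up.

First, check the sensor temperature against its setpoint, if the software displays it. With the power off, clean the vents and filters, then restart and confirm that the fan runs and has space around it.

Once it's ready, take two five-minute dark exposures. Specks in identical positions are hot pixels, while a few that move are normal cosmic ray hits. If the temperature holds, redo the dark calibration, which may clear them.

If it can't hold temperature, the cooler or camera seal is probably failing, so send the manufacturer your images and readings. Meanwhile, keep exposures under two minutes and use a more sensitive substrate.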